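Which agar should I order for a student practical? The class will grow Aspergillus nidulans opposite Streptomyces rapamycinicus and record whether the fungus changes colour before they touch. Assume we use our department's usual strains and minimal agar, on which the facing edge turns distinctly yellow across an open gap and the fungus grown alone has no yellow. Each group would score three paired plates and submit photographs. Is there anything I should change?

Order your usual minimal agar.

There is a situation in which I would suggest something else. With this pair, pigment seems much harder to see in dense mycelium on minimal agar than in thin growth on nutrient-free agar. Someone starting from scratch, or staring at an apparently unresponsive colony, could miss the diffusible signal. I would tell that person to pour nutrient-free plates and feed the two organisms from separate plugs.

Your description already includes what those plates are meant to deliver. The yellow is distinct, it appears while there is still a gap, and it is absent without the bacterium. Your students can therefore see induction at a distance on the medium you have. Cutting and filling wells for a whole class would add work without answering anything more.

Keep the strains, spacing and incubation conditions as they are. Give every group a fungus-only plate from the same batch, so that they can make the comparison themselves, and have them photograph it beside their three paired plates before the colonies meet.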